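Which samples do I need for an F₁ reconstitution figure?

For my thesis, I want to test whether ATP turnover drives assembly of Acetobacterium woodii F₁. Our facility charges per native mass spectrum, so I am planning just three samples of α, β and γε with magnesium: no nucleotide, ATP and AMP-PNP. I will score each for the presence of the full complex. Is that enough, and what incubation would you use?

Pay for ADP and ATPγS as well. With this enzyme, both give α₃β₃γε, just like ATP, while AMP-PNP spectra top out at α₂β₂γε for reasons nobody has established. Your three samples would wrongly suggest that turnover drives assembly. Not every lab gets the same results, which is another reason to compare them yourself.

Mix α, β and γε at 3:3:1, using 2 mM each of nucleotide and MgCl₂, and leave them for an hour at 4 °C. Keep your blank. Ask the facility to retain each sample's nucleotide and magnesium and use the same gentle settings throughout. Look for roughly 378 kDa for the whole ring and 270 kDa for two pairs on the stalk, allowing for tags, charge and lost ε.

The wild-type ATP sample must show rings before the rest mean anything. Before calling any absence an assembly block, try gel filtration in matching buffer, checking that control rings survive and separate from the smaller complex. If you can afford only one extra spectrum, make it ADP.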